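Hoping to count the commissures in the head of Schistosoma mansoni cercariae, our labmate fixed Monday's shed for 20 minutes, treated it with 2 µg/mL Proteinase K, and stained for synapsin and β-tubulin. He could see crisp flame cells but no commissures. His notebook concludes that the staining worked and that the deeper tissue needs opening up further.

The missing commissures more likely reflect lost epitopes than poor access. Synapsin staining is sensitive to Proteinase K, and even a short digest often removes the tubulin signal from nerves while sparing flame cells. Crisp flame cells therefore do not validate this slide, and more enzyme will not rescue it. He should fix a new shed in 4% formaldehyde for 2 hours, rinse, and permeabilize with 1% SDS in PBS for 20 minutes, omitting protease entirely. Counting can begin once the neuropil and longitudinal cords are clearly labeled.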